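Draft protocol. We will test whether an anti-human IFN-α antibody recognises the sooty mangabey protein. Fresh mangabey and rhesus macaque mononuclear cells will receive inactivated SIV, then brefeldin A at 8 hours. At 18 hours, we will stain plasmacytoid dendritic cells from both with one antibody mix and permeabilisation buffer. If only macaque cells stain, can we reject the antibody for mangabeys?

Comments. Bad reagents would be the usual worry, but positive macaque cells would vouch for the shared mix and buffer.

What concerns me is the long wait before anything is retained, since an early signal can drain away unseen. Stem cell screens lose potent differentiation factors this way, as their cells respond within a day and are outgrown before a late harvest. Here the loss is by secretion, and empty cells could condemn a good antibody.

Mangabey IFN-α induction is strong at 2 hours and fades before that of macaques, so revise as follows.

1. Process blood immediately, as delay reportedly weakens mangabey responses.
2. Add brefeldin A at 10 µg/mL 2 hours after stimulation, and harvest at 18 hours.
3. Before rejecting the antibody, confirm IFN-α mRNA induction at 2 hours in unblocked cells.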